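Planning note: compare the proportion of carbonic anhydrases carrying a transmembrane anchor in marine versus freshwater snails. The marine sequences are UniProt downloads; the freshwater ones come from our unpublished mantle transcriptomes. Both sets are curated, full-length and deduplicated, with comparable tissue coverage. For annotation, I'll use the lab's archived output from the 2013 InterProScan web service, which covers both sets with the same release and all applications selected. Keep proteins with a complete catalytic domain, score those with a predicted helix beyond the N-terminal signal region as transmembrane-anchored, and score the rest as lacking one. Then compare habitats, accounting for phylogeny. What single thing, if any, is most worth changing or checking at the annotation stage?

Your curated, full-length sequences make missing terminal anchors unlikely, and comparable tissue coverage addresses the obvious sampling bias. Excluding the N-terminal signal region avoids most confusion with signal peptides. Some C-terminal GPI-attachment signals may be called helices, which matters for carbonic anhydrases, but that limitation applies to both habitats provided both received the same predictions.

Using one release with all applications selected seems to guarantee that. However, InterProScan can recognize a sequence already in its databases and return precalculated matches instead of analyzing it afresh. Your marine UniProt sequences would probably have been eligible for that shortcut, whereas the unpublished freshwater sequences would have required new calculations. The processing route could therefore split almost exactly by habitat despite identical settings.

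This is harmless if both routes return the same features. My recollection, which I can't confirm for your 2013 service, is that the stored matches covered the family and domain databases but could omit predictors such as TMHMM, Phobius and SignalP. If so, marine proteins would pass your catalytic-domain filter normally, yet have no helix entry because that prediction was never supplied. Your rule would score them as unanchored, creating an apparent freshwater excess. Accounting for phylogeny would not repair that, and an absent line in the archive may not distinguish a negative prediction from an analysis that never ran.

The risk most worth removing is thus missing annotation masquerading as a habitat difference. It rests on my memory of the lookup behavior, but is cheap to eliminate. Keep the archived domain calls, run both sets afresh through one transmembrane predictor with no precalculated lookup, and score anchors from that output.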